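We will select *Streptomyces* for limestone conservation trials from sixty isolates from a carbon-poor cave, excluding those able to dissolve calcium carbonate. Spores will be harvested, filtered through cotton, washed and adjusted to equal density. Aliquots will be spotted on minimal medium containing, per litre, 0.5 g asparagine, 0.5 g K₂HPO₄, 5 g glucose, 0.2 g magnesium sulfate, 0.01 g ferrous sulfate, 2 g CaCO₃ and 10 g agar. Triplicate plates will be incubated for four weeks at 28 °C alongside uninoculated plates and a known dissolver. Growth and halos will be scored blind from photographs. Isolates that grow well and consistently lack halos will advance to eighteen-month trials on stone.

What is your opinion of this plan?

Since isolates advance on a negative result, what matters is whether a strain that can dissolve limestone could grow here without a halo. Washed, standardized spores limit carryover, requiring good growth excludes simple inactivity, and four weeks is a reasonable incubation. Uninoculated plates cover spontaneous clearing, while the known dissolver shows that the carbonate can visibly clear.

Asparagine breakdown could release ammonia and neutralize acid. However, it supplies at most roughly 8 mM nitrogen against roughly 28 mM glucose, and much of that nitrogen should enter biomass. It might mask a weak acid producer, but probably not a strong one.

The carbon supply concerns me more. Abundant glucose often promotes acid secretion, which makes this look like a worst-case test. Yet glucose also represses many scavenging and secondary metabolic pathways in *Streptomyces*. Isolates from a carbon-poor cave may attack minerals with acids or chelators chiefly when starved, and could keep that activity switched off at 5 g per litre. Such a strain would grow well, lack a halo on every plate and advance to nutrient-poor stone, where the activity could return. Your known dissolver would not reveal this, because its regulation may differ from that of the cave isolates.

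I would make one change before selecting strains: run the same screen in parallel on a carbon-poor version of the medium, with glucose omitted or sharply reduced, and advance only isolates that grow without clearing on both. Thin growth is expected on the poorer plates, while no growth leaves an isolate untested. I cannot say how many isolates will behave differently, but I am moderately confident that the glucose plates alone risk passing dissolvers, and the extra plates cost little beside eighteen months on stone.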